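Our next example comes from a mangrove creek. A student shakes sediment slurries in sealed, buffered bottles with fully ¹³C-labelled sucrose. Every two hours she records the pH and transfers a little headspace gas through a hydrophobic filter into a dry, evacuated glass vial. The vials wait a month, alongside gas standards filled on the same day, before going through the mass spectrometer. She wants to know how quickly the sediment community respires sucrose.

Should that month worry us? Think about what it takes for a stored sample to gain labelled CO₂. The vial has to contain both living cells and labelled organic carbon for them to respire. Liquid drawn from a slurry can supply both, sometimes even after a heavy dose of mercuric chloride. With liquid samples, you would freeze a second portion at each time point, measure the sucrose left, and discard vials holding more label than the lost sucrose could have supplied.

Now look at what she actually stored. It is gas. Sucrose does not evaporate, so it stayed in the bottle, along with the microbes. Nothing in her vials can make more labelled CO₂, and she has no need of frozen portions to check for it.

She therefore proceeds in the ordinary way. She checks her standards for leakage, then uses pH, temperature, salinity and the bottle volumes to convert headspace readings into total excess inorganic ¹³C. She corrects for gas withdrawn and slurry dilution, fits a line against time, and divides by the labelled fraction of the sucrose pool.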